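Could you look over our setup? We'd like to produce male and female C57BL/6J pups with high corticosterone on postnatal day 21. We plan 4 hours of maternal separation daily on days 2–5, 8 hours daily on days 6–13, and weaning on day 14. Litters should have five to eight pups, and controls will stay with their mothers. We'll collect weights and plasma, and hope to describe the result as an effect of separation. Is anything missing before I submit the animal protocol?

Specify DietGel Recovery as the only food from day 14, and describe the rise as diet-dependent. Under your schedule, gel alone raises day 21 corticosterone and lowers weight. Moistened complete chow leaves both near control values, so a protocol that just says "soft food" could cost you the effect.

1. Order the reformulated product. It raises corticosterone in both sexes, whereas the effect of the discontinued original is established only in males.

2. Set the ration. A workable amount is one cup for up to four pups and two for larger litters, so yours will need two. Replace them every two to three days, and keep water available.

3. Keep chow out of those cages through day 21. Tell the animal care staff, who might otherwise add wet pellets for small weanlings.

4. Plan for underweight animals. Agree on humane endpoints with your veterinarian and check weight and condition daily. Treat or remove any pup that reaches an endpoint, and record it.

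5. Add unseparated litters that are weaned on day 14 onto the same gel ration. Nobody has established that the daily separations contribute to the rise, and your dam-reared controls differ in diet and weaning age as well as separation.

6. Assign whole litters at random and calculate numbers for the comparison you care about. You need about 16 × (SD/difference)² litters per group for 80% power at two-sided α = 0.05, using the standard deviation of litter means and a difference estimated on this gel.

7. Sample all groups at the same time of day. Report the product, formulation, amount, feeding window and any chow access, and match them in later cohorts.

8. Compare the two gel-fed groups. If the separated litters are clearly higher, credit separation with that increment. If they are not, report a rise after early weaning onto gel, without attributing it to separation.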